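Slow electrical stimulation of rat brain slices is meant to reveal how far their synapses can weaken. That ability emerges over hours after cutting, and later in aged tissue, possibly through calcium changes. Early testing shows an age deficit that largely disappears with waiting.

Morpholinos, which make cells skip an RNA segment, can likewise gain effect for weeks in lab-grown retina, possibly because entry is slow. A schedule taken from flat cultures makes a useful one look ineffective. Both measurements mistake an unfinished response for a limited one.

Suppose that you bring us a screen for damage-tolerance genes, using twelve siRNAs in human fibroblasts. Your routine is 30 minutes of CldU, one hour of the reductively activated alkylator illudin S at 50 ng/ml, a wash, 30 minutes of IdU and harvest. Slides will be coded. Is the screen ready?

We would change its timing, because it too samples a response that has barely begun. Washout starts the wait, as cutting does for the slice, and fork slowing builds over the following hours, probably as activated drug forms lesions. Real hits would resemble controls and be discarded.

Keep CldU before treatment, but insert three hours in drug-free, label-free medium before IdU. This matters more than joined tracks, so compare the median lengths of the two colors. Include matched vehicle controls and polymerase κ depletion as a positive control. Unlike the retina, your cells shouldn't simply be left longer, since by six hours fork collapse may confuse the result.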